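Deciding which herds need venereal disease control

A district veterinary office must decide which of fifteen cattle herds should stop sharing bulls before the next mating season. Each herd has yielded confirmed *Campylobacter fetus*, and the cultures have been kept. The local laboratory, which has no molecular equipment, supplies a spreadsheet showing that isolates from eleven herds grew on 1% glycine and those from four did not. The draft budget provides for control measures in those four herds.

The budget assumes that the other eleven herds carry subsp. *fetus*. Yet the venereal subspecies, especially biovar intermedius, can grow on 1% glycine, with tolerance reaching 1.1%. Infected bulls could thus remain in circulation. **Growth above 1.1% is needed before an isolate counts as *fetus*.**

Retest the cultures before allocating money. Plate McFarland 1 suspensions in duplicate on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, calculated as weight per final volume with blood. Read the upper growth limit after roughly three microaerobic days at 36–37°C. Because this series is unvalidated and the threshold only lightly tested, run genotyped *fetus*, classical *venerealis* and intermedius alongside. Each must grow on plain medium, but only the first beyond 1.1%.

Next, examine H2S formation in cysteine medium and selenite reduction. Isolates passing the threshold with both positive are presumptively *fetus*. Those falling short are intermedius if both are positive, or classical *venerealis* if both are negative. Other outcomes need repeating.

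Budget provisionally for every herd with either form of *venerealis*, and obtain genetic confirmation for those isolates and any used to certify breeding stock.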